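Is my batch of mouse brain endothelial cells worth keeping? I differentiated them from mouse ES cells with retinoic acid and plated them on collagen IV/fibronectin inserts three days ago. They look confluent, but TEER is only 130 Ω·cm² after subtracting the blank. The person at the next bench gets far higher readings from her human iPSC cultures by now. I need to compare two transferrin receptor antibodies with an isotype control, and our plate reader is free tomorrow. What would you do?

The usual impulse is to throw the plate out, or to dose quickly before it gets worse. Both assume that the peak has already come, as it often has by 48 hours in human iPSC cultures. Mouse ES-derived cells take about a week, and your reading is ordinary for day 3. Dosing tomorrow risks letting all three antibodies leak through and look alike.

Keep the plate and move your booking to day 7 or 8. Replace the medium daily, always including 10 µM retinoic acid, without which the barrier stays weak. Stay with your coating, which gives roughly twice the resistance of laminin-511.

Plot TEER daily as (insert resistance − blank resistance) × area. Dose once it levels off, somewhere in days 5–10 and probably in the mid to high 300s, using inserts at or above 300 Ω·cm². Calculate Papp as receiver accumulation rate divided by area and donor concentration, and compare both antibodies with the isotype control.

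These expectations come from a single line in one laboratory, so trust your own plateau over the calendar.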